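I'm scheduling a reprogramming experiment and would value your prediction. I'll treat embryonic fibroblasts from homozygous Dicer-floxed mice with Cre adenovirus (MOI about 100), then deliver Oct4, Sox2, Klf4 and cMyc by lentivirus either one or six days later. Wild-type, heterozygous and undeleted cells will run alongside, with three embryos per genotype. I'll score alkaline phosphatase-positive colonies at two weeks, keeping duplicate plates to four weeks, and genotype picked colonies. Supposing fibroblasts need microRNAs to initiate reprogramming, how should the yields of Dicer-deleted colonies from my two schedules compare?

Cre removes the gene, but leaves existing Dicer protein and mature microRNAs behind. Could enough remain to matter? Excision itself takes a day or two, and many Argonaute-bound microRNAs have half-lives of days. Your lentiviral factors should be expressed within roughly one to two days of delivery, so on the early schedule initiation begins while substantial microRNA remains. After six days of decay and dilution by division, little should be left.

Cells that get through initiation on this residual supply can go on to form colonies that genotype as fully deleted, since pluripotent cells can survive without Dicer, although they grow slowly. Your four-week plates will help reveal them. Such colonies would not show that microRNAs are dispensable. Count only confirmed deleted colonies, as cells escaping Cre can contribute on either schedule, and measure a few mature microRNAs when the factors come on.

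I expect the one-day schedule to yield some Dicer-deleted colonies, probably fewer than controls, and the six-day schedule to yield few or none. The six-day arm is the real test of the requirement.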